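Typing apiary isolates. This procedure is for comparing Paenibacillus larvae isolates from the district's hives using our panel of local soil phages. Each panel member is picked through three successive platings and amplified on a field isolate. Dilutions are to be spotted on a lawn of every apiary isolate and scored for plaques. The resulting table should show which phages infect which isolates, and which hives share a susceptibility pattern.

Each score arises from everything in the spotted tube. Soil myovirus stocks grown on a field isolate identified as this species can hold two unrelated phages after three purifications, although others hold just one.

1. Head each column with a stock's batch number, because picking alone does not establish whose pattern it is.
2. Sequence each assayed batch and assemble all reads de novo. Unrelated phages form separate genomes when each exceeds 100-fold coverage.
3. Inspect every well-covered contig and the reads across suspicious regions, so that a second genome or mixed bases are not overlooked.
4. Treat one genome without mixed bases as one phage. Confirm sparse plaques on new isolates by PCR, since a rare contaminant might escape assembly.
5. Otherwise, try regrowing each member on a host lacking both, from a plaque shown by PCR or sequencing to carry only its genome. Verify and retype the new stocks, because the old scores describe the mixture.

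Enter phage names only for columns whose stocks pass, and keep batch numbers on the rest.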